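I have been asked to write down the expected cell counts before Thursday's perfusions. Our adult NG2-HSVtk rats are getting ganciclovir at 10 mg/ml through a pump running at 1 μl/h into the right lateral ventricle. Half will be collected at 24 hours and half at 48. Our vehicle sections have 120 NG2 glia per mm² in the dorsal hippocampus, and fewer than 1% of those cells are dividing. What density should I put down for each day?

Ganciclovir mainly kills dividing cells, so I am tempted to predict a small loss. But that 1% describes undisturbed tissue. NG2 glia divide to replace dead neighbors, and the drug will still be arriving when they do. Each round of death probably draws more survivors into division, apparently fast enough to expose almost all of them in two days. I should not split the difference with the resting rate. Even guessing a 70% loss would leave me with dozens of times too many survivors.

I start with the dose, which is concentration × flow × 24. Here that is 10 × 1 × 24 = 240 μg daily, a high dose.

Next I multiply control density by the surviving fraction. About 15% should remain after one day, so I get 120 × 0.15 = 18 cells per mm², with wide variation between rats. Under 1% should remain after two days, so **I will put down about one cell per mm² or fewer at 48 hours.**

To verify this, I will count cells positive for both NG2 and Olig2, since pericytes and debris also stain for NG2. I will keep the hemispheres separate because the right should be more depleted. If Olig2-positive, NG2-negative cells increase, some glia may just have lost the marker. BrdU during infusion will test recruitment, though it cannot prove that every killed cell divided. For specificity, I need drug-treated wild types, pericyte coverage and a check for blood-brain barrier leakage.

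I should also warn the group to expect inflammation within a day and substantial neuronal loss within two.

The evidence comes from one line and results elsewhere are mixed, so I will check the first brains against these predictions. I will not extend them to regions far from the ventricle.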